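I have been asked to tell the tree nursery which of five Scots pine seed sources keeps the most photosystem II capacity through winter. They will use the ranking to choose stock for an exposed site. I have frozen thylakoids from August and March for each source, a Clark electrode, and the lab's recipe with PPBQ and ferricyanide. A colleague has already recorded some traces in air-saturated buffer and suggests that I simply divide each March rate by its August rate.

I must take every assay to zero oxygen with nitrogen, once before adding thylakoids and again just afterwards, since the addition carries oxygen in. The second purge should need about ten seconds in darkness. Then I will stop the gas, seal without bubbles and promptly give 60 seconds of light.

I cannot build the ranking on the existing traces. Illuminated pine thylakoids consume oxygen despite both acceptors, and dark subtraction misses this. It can cut an August rise short and turn a March trace negative. Because uptake grows with cold acclimation, it will not cancel in a ratio. A source with strong uptake could come last while retaining plenty of photosystem II.

I will use early linear slopes, before evolved oxygen feeds much uptake, and correct them for drift and chlorophyll. Those net rates will give my March-to-August ratios, with 60-second yields reported alongside.

The evidence behind purging is slim, so I will also run matched aliquots in air for each source. Lower traces there would confirm the interference.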